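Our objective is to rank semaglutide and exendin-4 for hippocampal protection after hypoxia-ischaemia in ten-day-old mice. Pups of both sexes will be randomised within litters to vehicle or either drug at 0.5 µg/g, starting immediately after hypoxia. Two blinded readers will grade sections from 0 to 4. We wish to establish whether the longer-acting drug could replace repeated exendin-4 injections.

Blood glucose will be analysed before efficacy. It will be recorded in injured animals from each arm before injection and at 30 minutes, 2 hours and 24 hours. At the planned dose, semaglutide can lower glucose rapidly, for at least a day and sometimes fatally, whereas exendin-4 is not expected to. A ranking based on histology alone could therefore mistake an excessive dose for an inactive drug.

Mortality will be reported by arm. Grades will be presented twice, once with deaths assigned a 4 and once for survivors only.

Hypoglycaemia will trigger a second stage crossing single semaglutide doses of 0, 0.25 and 0.5 µg/g with the presence or absence of oral glucose. Supplementation will begin at 2 mg/g and be adjusted on repeat readings. Because masking has not been proven, we prespecify the contrast between 0.5 µg/g plus glucose and vehicle plus glucose. Restored protection there will count in its favour.

Only regimens with normal glucose and no excess deaths will be ranked, with nest temperatures reviewed for cooling. A null result despite normal glucose will prompt assessment of exposure, timing and power.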